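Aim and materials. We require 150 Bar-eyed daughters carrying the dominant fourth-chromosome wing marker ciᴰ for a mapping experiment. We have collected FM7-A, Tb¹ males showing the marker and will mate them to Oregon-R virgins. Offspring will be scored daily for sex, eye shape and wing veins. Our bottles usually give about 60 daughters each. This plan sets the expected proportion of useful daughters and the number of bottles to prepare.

Genetic model. We will not assume 1:1 marker transmission, because this balancer is an X;4 translocation. The fathers are Ts(1)/Y; Ts(4)/ciᴰ, where Ts(4) is an unmarked fourth bearing the rDNA and essential X tip. They cannot live without it. Their marked daughters normally lack it and have only one X tip.

Provisional yield. The marked fraction among daughters is p = tv/(tv + 1 − t), where t is the marker's share of Ts(1)-bearing sperm and v is those daughters' relative survival. Setting both to 0.5 gives one third, or 450 daughters screened. This is only a rough guide. Survival is poorly established, t is unmeasured, and rDNA-mediated pairing might send Ts(4) away from the Y, making marked daughters much rarer.

Sizing rule. A pilot cross will determine the production scale. We will score the sexes separately, since pooling could conceal opposite biases, and calculate a 95% binomial confidence interval for p. We will divide 150 by its lower limit, then divide by the pilot's daughters per bottle and round up to obtain the bottle count.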